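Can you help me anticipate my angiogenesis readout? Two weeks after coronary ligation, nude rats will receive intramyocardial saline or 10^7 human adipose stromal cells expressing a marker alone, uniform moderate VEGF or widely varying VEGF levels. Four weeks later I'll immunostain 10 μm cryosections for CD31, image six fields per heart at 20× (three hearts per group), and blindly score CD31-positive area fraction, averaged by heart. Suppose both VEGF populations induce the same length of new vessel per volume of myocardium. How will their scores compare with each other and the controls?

I think of CD31 area fraction as a measure suited to ordinary capillary beds, where vessels have similar diameters and stained area therefore tracks length. What it actually records is the amount of endothelium in the section, so I need to ask whether calibre will be similar in these groups.

That seems unlikely. Assuming the usual matrix-binding form, VEGF stays near the cell that secretes it, so vessels respond to local dose and the population average is a poor guide. Uniform moderate expression should give mostly normal capillaries. A widely varying population includes high producers, around which enlarged, irregular, angioma-like vessels tend to form, and four weeks is ample time if the cells persist. As a rough illustration, a 30 μm vessel has five times the circumference of a 6 μm capillary. If only a tenth of the new length were enlarged that much, the new stained area would rise by about 40% at equal wall thickness, even with lumens excluded. That is enough to change the comparison.

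I also wonder whether six fields will represent such focal growth. Fields that hit a hotspot could score very high, while those that miss it, or fall mostly within an empty lumen, could score modestly. With three hearts per group, this could obscure the difference, although it would not make area a valid measure of length.

I expect the variable-VEGF group to score highest and most erratically, the uniform group next, and the controls lowest, with marker-only cells near or somewhat above saline because of their own paracrine activity. The gap between the VEGF groups would reflect wider vessels despite equal new length, so it should not be read as better angiogenesis. I would estimate length density from vessel profile counts with section orientation accounted for, sample systematically across the injected border zone, and report diameters and aberrant structures separately. Length density should then be similar in the two VEGF groups and above both controls.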